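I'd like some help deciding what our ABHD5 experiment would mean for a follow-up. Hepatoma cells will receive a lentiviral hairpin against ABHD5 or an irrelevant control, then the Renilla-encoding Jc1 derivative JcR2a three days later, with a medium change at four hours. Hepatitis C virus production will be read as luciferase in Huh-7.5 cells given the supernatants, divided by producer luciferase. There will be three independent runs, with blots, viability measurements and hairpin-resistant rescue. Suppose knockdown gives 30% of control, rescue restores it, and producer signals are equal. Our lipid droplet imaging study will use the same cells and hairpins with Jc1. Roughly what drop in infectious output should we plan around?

The estimate depends on what the ratio measures and whether it transfers between viruses. Equal producer signals argue against reduced entry or replication, while rescue ties the loss of recipient signal to ABHD5. Provided the recipient assay is in its linear range, 30% of control means about 70% less infectious output.

The main question is whether the luciferase insertion creates a dependence that Jc1 lacks. A longer genome can reduce fitness and titre, but that cost is present in both knockdown and control cells and is divided out. To change the forecast, the insertion would have to alter reliance on ABHD5 itself. Both viruses use the same structural proteins and assembly machinery, and the luciferase is cleaved from the polyprotein, so a large difference in their need for a host lipid-mobilizing factor is unlikely.

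Jc1 also grows to higher titres and spreads faster. Prolonged infection at low multiplicity could compound the defect, whereas a late harvest near the plateau could compress it. These effects should be modest with a similar infected fraction and harvest time.

The sensible planning figure is therefore a roughly threefold drop, leaving Jc1 output at about 30% of its own control, with twofold to fivefold as a rough working range. Absolute titres will probably be higher than with JcR2a. Keeping the three-day knockdown interval and infection schedule, and titrating supernatants from the imaging cultures by focus assay or limiting dilution, will link the images to the drop actually achieved.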